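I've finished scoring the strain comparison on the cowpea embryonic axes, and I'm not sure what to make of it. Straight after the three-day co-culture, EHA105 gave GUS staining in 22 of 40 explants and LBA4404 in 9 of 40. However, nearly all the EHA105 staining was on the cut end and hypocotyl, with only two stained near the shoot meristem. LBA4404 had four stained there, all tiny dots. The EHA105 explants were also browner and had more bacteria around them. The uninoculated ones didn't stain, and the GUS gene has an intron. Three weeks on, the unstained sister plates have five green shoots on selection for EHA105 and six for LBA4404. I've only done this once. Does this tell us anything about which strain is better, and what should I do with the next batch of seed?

Neither strain has won yet. EHA105 probably delivers more DNA overall, but the shoots come from the meristem region, where two versus four is no real difference. Nor is five shoots versus six, and some may be escapes or chimeras. Stain a leaf from each now.

Split the next batch between both strains, adding an EHA105 treatment at half the density to curb browning and overgrowth. Lightly prick or briefly sonicate the apices in all treatments, and co-culture on filter paper with 200 µM acetosyringone. If browning persists, try two days.

Aim for three independent runs, scoring meristem staining a few days after washing and GUS-positive shoots per starting explant. If they still tie, use LBA4404, since it seems gentler on your tissue.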